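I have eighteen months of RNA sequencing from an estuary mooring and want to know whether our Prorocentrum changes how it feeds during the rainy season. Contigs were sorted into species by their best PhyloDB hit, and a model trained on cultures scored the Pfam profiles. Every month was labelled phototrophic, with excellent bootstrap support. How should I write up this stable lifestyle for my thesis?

All eighteen months passed through one reference, PhyloDB. Genes it lacks for Prorocentrum can appear silent, however often you bootstrap, so another database might give a switch from these very reads.

Before writing, rebuild the bins against EukProt with unchanged settings and classify them again. Check whether the databases share source transcriptomes, since that makes agreement less informative. Then follow each bin's photosynthesis, carbon fixation and digestion expression through the rains. Describe the predicted mode as stable if both runs and the pathways support that. Leave conflicting months unresolved.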